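Negative selection kits are designed to leave pure mouse T cells by capturing everything else. Immature natural killer cells lack the markers used for capture and come through as well. An experimenter who plates by total cell count consequently seeds fewer T cells than intended.

Genetic ablation in flies can also deliver less than planned. A death gene eliminates nearly all targeted neurons by adulthood, but killing and clearance take days, and remnants possibly keep signalling during development. Both designs budget for complete action and receive only part of it.

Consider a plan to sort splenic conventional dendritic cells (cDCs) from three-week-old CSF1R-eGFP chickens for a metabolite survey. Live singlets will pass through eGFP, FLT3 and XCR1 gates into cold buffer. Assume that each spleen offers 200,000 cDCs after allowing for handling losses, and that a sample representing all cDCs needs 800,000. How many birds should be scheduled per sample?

Simple division gives four, provided that the selecting tool recognises every wanted cell. Any it overlooks become a shortfall. Here the reporter has the incomplete reach of the kit or the death gene, although the overlooked cells are discarded, and allowing more time is no remedy. Four spleens would supply only about 640,000 cells. A fifth would restore the number but still represent only green cDCs.

That estimate rests on an unexplained property of this line: some 20% of splenic cDCs are eGFP-negative or low, with surface CSF1R matching the remainder. Sort the FLT3-high XCR1-positive cluster straight from all live singlets, recording eGFP only to describe it. With that change, schedule four birds per sample, plus the usual reserve for variation in yield.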